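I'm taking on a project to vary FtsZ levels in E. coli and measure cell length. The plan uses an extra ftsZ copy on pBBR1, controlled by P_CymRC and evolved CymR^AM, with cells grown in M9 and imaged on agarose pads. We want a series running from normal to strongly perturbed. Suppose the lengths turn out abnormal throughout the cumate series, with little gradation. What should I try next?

My reflex would be to dilute the inducer further. But I'd be relying on a regulator already modified to answer small doses, and that property can go with incomplete repression. If too much is made at zero, no dilution can help.

CymR^AM fits that description. Its S110G and A171V changes increase basal output and shorten the graded range on this plasmid. Extra FtsZ could therefore disturb division before I add anything, and I might abandon the series believing that cells tolerate no intermediate level. Blotting uninduced cells beside an empty-circuit control should show whether there is a substantial excess.

My next construct would restore serine 110 and alanine 171. A171V does the most harm, but S110G also raises leak by itself, so I'll revert both. I'll keep P_CymRC and the codon-optimized gene, since that hybrid is tighter than the canonical circuit too. Then I'll compare it with both parents on pBBR1, from solvent alone through a few micromolar to about 200 µM, checking FtsZ levels and cell lengths together.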